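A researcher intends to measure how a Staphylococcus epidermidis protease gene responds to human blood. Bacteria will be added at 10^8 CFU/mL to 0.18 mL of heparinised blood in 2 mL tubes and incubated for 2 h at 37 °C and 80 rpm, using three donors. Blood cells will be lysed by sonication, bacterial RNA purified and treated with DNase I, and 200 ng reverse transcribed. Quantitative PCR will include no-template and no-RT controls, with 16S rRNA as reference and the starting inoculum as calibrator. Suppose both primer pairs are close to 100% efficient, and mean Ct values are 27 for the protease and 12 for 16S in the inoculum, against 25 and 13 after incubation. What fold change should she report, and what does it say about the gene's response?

The straightforward reading is an eightfold increase. The ΔCt is 27 − 12 = 15 in the inoculum and 25 − 13 = 12 after incubation, so ΔΔCt is −3 and, with efficiencies near 100%, the fold change is 2³ = 8.

Could using only 0.18 mL of blood distort this? It would have to change the bacteria's environment substantially or yield too little RNA to measure. However, the ratio of bacteria to blood cells and plasma depends on concentration, which does not change with volume. A closed 2 mL tube provides ample air and loses negligible water in 2 h. Each tube receives about 1.8 × 10⁷ CFU, and Ct values of 13 and 25 are comfortably measurable. Any general loss of RNA affects target and reference together and cancels in their ratio.

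The eightfold result therefore holds. With clean controls, she should report that the protease transcript is upregulated about eightfold after 2 h in blood, normalised to 16S rRNA and relative to the inoculum, giving the spread across the three donors.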